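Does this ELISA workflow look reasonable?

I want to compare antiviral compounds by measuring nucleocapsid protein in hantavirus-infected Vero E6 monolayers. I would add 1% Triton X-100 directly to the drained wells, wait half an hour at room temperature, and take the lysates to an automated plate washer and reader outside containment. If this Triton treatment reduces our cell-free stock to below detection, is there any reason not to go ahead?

Keep the plates in containment, try 0.5% NP-40 substitute, and validate it on infected wells. Triton can clear a test on free hantavirus and still leave infected cells infectious. A harsher detergent is no guarantee either, since unheated 1% SDS can fail in the same way.

Use 100 µl per drained monolayer of about 240,000 cells for 30 minutes at room temperature. That leaves no detectable Tula, Andes or Hantaan virus in Vero E6 cells, but you still need to check your full buffer and its compatibility with the ELISA.

Take three of your most heavily infected wells, probably those without compound, through the exact procedure. Remove the detergent by ultrafiltration, grow the retained material on fresh cells for 7–9 days, and run an immuno-plaque assay on the supernatant. Passage anything negative. Believe those negatives only if virus grows from both PBS-treated infected cells and lightly spiked, processed uninfected lysate.

If even one treated well yields virus, add heat if the ELISA allows it, or change reagent, and retest. Use the outside washer only after a pass and biosafety sign-off.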